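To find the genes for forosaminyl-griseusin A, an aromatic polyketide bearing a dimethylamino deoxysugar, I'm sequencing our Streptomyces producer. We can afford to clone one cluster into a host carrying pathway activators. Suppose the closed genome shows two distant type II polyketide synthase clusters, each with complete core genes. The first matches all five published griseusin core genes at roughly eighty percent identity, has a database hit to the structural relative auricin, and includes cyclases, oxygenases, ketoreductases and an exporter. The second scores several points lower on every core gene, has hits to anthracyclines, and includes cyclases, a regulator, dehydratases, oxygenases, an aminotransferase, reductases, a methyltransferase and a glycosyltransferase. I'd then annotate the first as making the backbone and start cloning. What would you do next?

Eighty percent identity to the griseusin core genes sounds persuasive, but the second cluster is only several points behind. Type II core enzymes are conserved across pathways with quite different products, and their similarity reflects ancestry as well as chemistry. The five genes are also usually inherited together, so winning on all five is closer to one observation than five. The auricin hit may simply reflect that same resemblance again.

The molecule gives me a separate test. Making forosamine requires dehydratases and a reductase to remove oxygens, an aminotransferase to install nitrogen, and a methyltransferase to dimethylate it. A glycosyltransferase must then attach it. The second cluster has that whole set of functions, whereas the first, as described, has no recognisable sugar pathway. Do the anthracycline hits count against the second? Not much, because anthracyclines also carry amino deoxysugars, so those genes could attract such hits whatever backbone the cluster makes.

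The first cluster could still build the backbone and borrow its sugar from the second, since distant clusters sometimes cooperate. But then cloning the first alone would probably yield only the unglycosylated compound. Activators cannot supply missing enzymes, and an empty extract would not distinguish a wrong cluster from poor expression. I can dismiss the idea that its sugar genes lie in an assembly gap, because the genome is closed.

That leaves two live explanations, which predict different things in the producer. If the second cluster does everything, losing its ketosynthase will abolish the compound. If it only supplies the sugar, production will instead depend on the first ketosynthase.

I would hold off on annotating and cloning. I moderately favour the second cluster, though labs report mixed results on whether a weaker match with the decorating genes makes the whole molecule. Still, choosing the first risks wasting your only attempt. Inactivate each ketosynthase separately in the producer, using in-frame changes that spare downstream sugar genes, and measure forosaminyl-griseusin A by LC-MS beside the parent strain. Then spend the cloning effort on the cluster whose ketosynthase proves necessary.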